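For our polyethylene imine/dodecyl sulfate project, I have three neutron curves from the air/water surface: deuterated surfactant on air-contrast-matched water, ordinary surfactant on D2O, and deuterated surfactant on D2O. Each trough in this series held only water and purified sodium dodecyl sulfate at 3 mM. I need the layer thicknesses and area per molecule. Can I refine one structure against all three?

Yes, use a fully shared fit. Separate coverages become worth testing when a film carries extended structures, such as polymer-wrapped bilayer patches, whose amount may depend on isotopic composition. Your troughs contained no polymer, and the surfactant was below its critical micelle concentration. You have a simple monolayer, with no underlying patches to vary.

Use a chain layer and a hydrated headgroup layer. Share their thicknesses, volume fractions and roughness across the curves, and constrain chains and headgroups to equal molar amounts. Assign the appropriate scattering length densities to each sample, and give each curve its own background.

Calculate the surface excess from the chain layer as Γ = φd/(N_A V), where φ is its volume fraction, d its thickness, N_A Avogadro's number and V the volume of one chain. The area per molecule is 1/(N_A Γ). Compare Γ with the air-matched data at Q = 0.01–0.03 Å⁻¹, expecting no more than roughly 4.2 μmol/m². Inspect the residuals as usual, then report the single structure with its uncertainties.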